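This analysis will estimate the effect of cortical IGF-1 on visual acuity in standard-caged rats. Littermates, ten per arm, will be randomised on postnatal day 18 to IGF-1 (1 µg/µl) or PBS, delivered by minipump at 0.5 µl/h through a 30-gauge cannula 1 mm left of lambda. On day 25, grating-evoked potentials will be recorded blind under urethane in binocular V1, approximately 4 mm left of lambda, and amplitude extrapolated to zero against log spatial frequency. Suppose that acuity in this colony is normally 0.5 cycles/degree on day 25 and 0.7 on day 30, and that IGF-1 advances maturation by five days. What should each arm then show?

If you ended up with a misleading answer despite a normal-looking PBS arm, I would look first at delivery, because that arm cannot tell you whether IGF-1 reached the recorded cortex. Your electrode is about 3 mm from the cannula, and binding proteins and clearance will reduce the concentration along the way. However, you are supplying 12 µg a day, or 84 µg over the week, from a solution of roughly 130 µM. The receptor responds at low nanomolar concentrations, so the level would have to fall by well over ten thousandfold to become ineffective. With continuous infusion into a small brain, adequate exposure is likely. IGF-1 staining at the recording site would be a useful check if you got an unexpected null result.

I also considered whether surgery and a week of infusion could shift acuity development themselves. Both arms receive the same cannula and volume, so a modest shift would largely cancel in the comparison. To hide the effect, injury would have to stop the recorded cortex responding to IGF-1, and damage that severe would probably also show as weak responses or acuity below the colony norm in your PBS animals. At 0.5 µl/h, injury should stay mostly near the track, so the 3 mm separation works in your favour. Neither concern gives me a good reason to change the prediction.

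On your assumptions, you should see about 0.5 cycles/degree in the PBS arm and about 0.7 in the IGF-1 arm, whose day-25 cortex would be performing like that of a normal day-30 rat. That is a difference of about 0.2 cycles/degree, or 40%. On your amplitude plots, the extrapolated zero crossing should move about half an octave towards higher spatial frequencies.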